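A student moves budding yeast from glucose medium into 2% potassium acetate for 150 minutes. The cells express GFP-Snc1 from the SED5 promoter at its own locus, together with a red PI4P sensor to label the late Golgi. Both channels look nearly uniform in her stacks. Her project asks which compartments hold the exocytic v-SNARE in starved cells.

**1. What would be wrong with reporting that no compartment holds it?**

That would treat Snc1 as speaking for both paralogs. At this expression level, starvation leaves Snc1 diffuse in almost every cell, yet identically tagged Snc2 brightly labels a remodeled trans-Golgi network. Nobody knows why they differ, and diffuse Snc1 may still be functional.

**2. Why is the red channel uninformative too?**

Golgi PI4P falls during starvation, so the sensor leaves membranes that are still there. Peripheral proteins such as clathrin also detach. An integral protein, such as Drs2 or Tlg2, stays in the membrane.

**3. How should she repeat the experiment?**

She should integrate one N-terminal GFP at SNC2 under the SED5 promoter and add three mCherry copies to the C-terminus of Drs2. After checking growing cells, she should image early and late in starvation, expecting one to three enlarged foci in most cells. She should score foci in each channel before testing overlap. Because the pattern is known from one background, her Snc1 strain should be imaged alongside.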